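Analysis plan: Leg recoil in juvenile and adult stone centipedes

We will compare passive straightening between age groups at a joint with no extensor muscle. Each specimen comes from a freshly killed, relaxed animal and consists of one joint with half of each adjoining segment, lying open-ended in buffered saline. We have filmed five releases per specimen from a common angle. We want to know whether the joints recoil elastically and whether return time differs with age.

Retained hemolymph can mimic a spring when a detached leg keeps a narrow coxa and bending pressurizes the contents. These specimens are open on both sides of the joint, so fluid escapes freely. We will therefore interpret prompt straightening as elastic recoil, with no further dissection. We will measure the time from release to resting angle, average the releases within each animal, and report the difference between age groups with a confidence interval. Joints that fail to straighten will be counted separately. Times will describe speed, without being converted to force.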